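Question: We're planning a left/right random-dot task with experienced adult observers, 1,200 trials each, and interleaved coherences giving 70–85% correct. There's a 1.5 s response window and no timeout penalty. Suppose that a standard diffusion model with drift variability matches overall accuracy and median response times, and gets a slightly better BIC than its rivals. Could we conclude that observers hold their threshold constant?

Best answer: Your observers face a predictable cutoff, while your measures mostly describe answers given well before it. Any adjustment to running out of time shows most clearly in the last few responses, and those are too rare to move a median or weigh much in a likelihood.

The standard model could therefore win narrowly while badly overpredicting accuracy near 1.5 s, and you'd report a steady threshold where there was a falling one.

Having no penalty doesn't rule this out. People can still answer nearly every trial, with accuracy declining gradually to around 50% at the deadline for easy and hard stimuli alike. The probable reason is that they need less evidence to commit with each passing moment. Results across labs are inconsistent, so check before claiming either account.

Fit a version that adds the same rising urgency signal to both accumulators, with its offset and shape free, and keep drift variability in both models. Estimate actual accuracy at 1.5 s by piecewise logistic regression. Then see which model reproduces both that endpoint and each observer's omission count.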